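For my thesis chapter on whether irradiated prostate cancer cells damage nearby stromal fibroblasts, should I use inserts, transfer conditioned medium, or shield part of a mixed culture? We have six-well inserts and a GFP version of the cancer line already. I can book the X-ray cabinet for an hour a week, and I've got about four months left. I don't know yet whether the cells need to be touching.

I'd use the inserts, with a direct co-culture arm alongside to settle the contact question. Irradiate the GFP cancer cells alone, then seed them either into inserts above fibroblasts or directly onto them. The fibroblasts never enter the cabinet, so scatter can't explain any damage.

Start with sham, 2 and 8 Gy, 0.4 µm inserts and roughly equal cell numbers, with fibroblasts plated on coverslips the day before. Fix at 24 and 48 hours for 53BP1 foci and at 72 hours for micronuclei, scoring GFP-negative cells blind. Check first that virtually all your cancer cells stay visibly green after fixation, since dim ones will pass for damaged fibroblasts.

Damage in both arms points to a soluble signal, so carry on with inserts. Damage only in mixed cultures suggests contact or very short range signalling, so make those your main system.

Conditioned medium is a useful follow-up to a positive insert result, as one session supplies several experiments, but it misses short-lived signals. Partial shielding is only worth the extra dosimetry if distance is your question.

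Allow three weeks for the pilot, six for three or four independent repeats and three for one follow-up, leaving a month to write. Irradiating all flasks for each dose together should keep you within your hour.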